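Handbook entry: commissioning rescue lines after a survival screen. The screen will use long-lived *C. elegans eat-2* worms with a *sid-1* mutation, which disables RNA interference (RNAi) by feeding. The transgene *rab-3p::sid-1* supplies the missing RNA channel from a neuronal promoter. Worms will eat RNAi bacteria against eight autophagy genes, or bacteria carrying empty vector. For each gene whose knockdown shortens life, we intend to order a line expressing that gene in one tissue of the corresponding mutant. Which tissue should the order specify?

1. Before ordering, feed the screening strain RNAi against the intestinal gene *elt-2* from hatching. In *eat-2; sid-1* worms, *rab-3p::sid-1* makes the intestine respond to RNAi, and intestinal autophagy knockdown alone shortens *eat-2* life by roughly 10–20%. Survival curves therefore cannot choose your tissue.

2. Treat the parent without the transgene and an RNAi-competent strain identically, and compare each strain's growth with its growth on empty vector. Include *bli-3* and *unc-112* RNAi to reveal activity in skin and muscle.

3. Read the controls first. An unaffected competent strain means the RNAi needs fixing and repeating. A responding parent means the background needs replacing.

4. If your strain responds to *elt-2* and the parent does not, knockdown reaches the gut even in youth. Change strains or abandon the neuron-only claim.

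5. If only the competent strain responds, look for weak or late leakage. First try silencing a fluorescent gut reporter at your assay ages, against the parent and with age-matched autofluorescence controls. Extra silencing means leakage. The parent itself silences gut green fluorescent protein, so a tie counts only if enough signal remains to fall further.

6. Confirm that each target RNAi leaves the parent's lifespan unchanged, then test it in an intestinal RNAi strain such as *rde-1; nhx-2p::rde-1*. A similar effect means the gut could explain the hit. No effect despite verified knockdown argues against the gut alone.

7. Until the gut is excluded, record each gene as needed in neurons, intestine or both.

A new member asked, "Why does the gut respond, and would another explanation change our order?"

Probably the transgene is expressed there, since a *rab-3* reporter lights up the wild-type gut from about day 5 of adulthood. That explanation is unproven, but the checks measure the response whatever produces it. Order both neuronal and intestinal lines for every unresolved hit.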